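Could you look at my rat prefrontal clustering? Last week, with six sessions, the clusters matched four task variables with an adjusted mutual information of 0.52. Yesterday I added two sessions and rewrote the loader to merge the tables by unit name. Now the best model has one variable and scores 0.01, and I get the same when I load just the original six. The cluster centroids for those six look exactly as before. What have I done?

You've almost certainly scrambled the unit order in the new merge. Unchanged centroids say the responses are intact, while an AMI of 0.01 is chance, just what you'd get by comparing cluster labels and variable assignments from different units.

The merge may have sorted names as text, putting unit10 before unit2, while another array kept its old order. Alternatively, names repeat across sessions and are matching the wrong rows.

Load the six sessions with both loaders and compare row counts and unit IDs at the scoring step. The same IDs in a different order mean sorting, while extra or mismatched rows point to repeated names.

Join on rat, session and unit together, enforce uniqueness (validate="one_to_one" in pandas), and take both label vectors from that table. Confirm you recover 0.52 before adding the new sessions.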